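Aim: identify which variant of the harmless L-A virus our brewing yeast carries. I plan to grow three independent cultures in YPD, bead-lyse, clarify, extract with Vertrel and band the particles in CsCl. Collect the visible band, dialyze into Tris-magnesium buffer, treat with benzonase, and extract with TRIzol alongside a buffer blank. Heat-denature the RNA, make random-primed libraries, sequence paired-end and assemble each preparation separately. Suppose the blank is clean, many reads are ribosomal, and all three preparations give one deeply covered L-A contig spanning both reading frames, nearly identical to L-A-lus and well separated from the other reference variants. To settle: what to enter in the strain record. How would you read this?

The first thing to consider is whether a workflow commonly used for single-stranded RNA would faithfully recover this virus. L-A has a double-stranded genome without a poly(A) tail, so it could be missed through poor priming or oligo(dT) selection. Heat denaturation and random priming address both points. Benzonase digests double-stranded RNA too, but the genome is sheltered inside its capsid, and deep coverage across both reading frames shows that plenty survived.

The ribosomal reads might suggest an impure preparation. However, ribosomes are enormously abundant in yeast lysates, and their proteins can shield RNA fragments from nuclease, particularly in magnesium. That carryover costs sequencing depth, but it would not assemble into an L-A genome. Contamination with another laboratory virus is also unlikely, given the clean blank and the same deeply covered sequence from three separate preparations.

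Could the assembly conceal a mixture or a recombinant? Divergent variants present in substantial amounts would tend to produce additional contigs or fragmented assemblies, while a recombinant between them would not be nearly identical to one reference across both genes. A rare second variant remains possible, but would not change the identity of the one you found. Missing terminal bases are similarly unimportant, because the coding region provides ample sequence to distinguish the references.

The name also needs no second-guessing because this is a brewing strain. L-A-lus is associated with wine yeasts and the Mlus killer satellite, but the helper virus can persist without a satellite and is identified by its own sequence. Naming it makes no claim about killer activity.

I would enter the strain as carrying L-A-lus, identified by sequencing particle-associated RNA from three independent cultures, with near identity to the reference across gag and pol. The risk of misassignment looks small, and I am confident that you can make the entry without further experiments.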